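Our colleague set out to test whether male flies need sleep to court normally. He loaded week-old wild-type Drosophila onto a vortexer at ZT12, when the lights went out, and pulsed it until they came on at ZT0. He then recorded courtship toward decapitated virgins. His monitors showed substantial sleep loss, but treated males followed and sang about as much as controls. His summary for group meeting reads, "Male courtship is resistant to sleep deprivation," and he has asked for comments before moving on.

The summary goes beyond the experiment. Near-normal courtship is the expected outcome of ZT12-ZT0 shaking, whereas the same duration placed at ZT16-ZT4 reduces courtship, and 16 hours impairs it severely. For now he can say only that he detected no deficit just after dawn following one night of shaking.

The essential revision is to vary the schedule. I recommend four windows: ZT12-ZT0, ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4. Pulses should add up to about 15 seconds a minute, and each finishing time needs its own unshaken controls. If he can afford only one new window, it should be ZT12-ZT4. Around 24 males per condition is reasonable, each observed for 10 minutes after a half-hour pause.

A deficit would raise the objection that the vortexer simply battered the flies. He should therefore pair ZT12-ZT4 with ZT20-ZT4 at 30 seconds a minute. Halving the window while doubling the shaking fraction preserves four hours of agitation, with the same delay before testing. If the shorter treatment leaves courtship much stronger, extended sleep loss becomes the better explanation. A group shaken the day before would be less convincing, having had all night to recuperate.

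His monitors also need to keep running after treatment, using a separate set of males. Flies can lose hours of sleep without any rebound, so he should report both loss and rebound relative to the same hours on the baseline day. Walking records should confirm that the 16-hour males remain mobile, even if sluggish.

He should avoid claiming that dawn arousal concealed the effect. That idea is untested, and a later window also means a later assay. Little is known about how well this pattern transfers between strains or arenas, so the first repeat should be treated as a pilot.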